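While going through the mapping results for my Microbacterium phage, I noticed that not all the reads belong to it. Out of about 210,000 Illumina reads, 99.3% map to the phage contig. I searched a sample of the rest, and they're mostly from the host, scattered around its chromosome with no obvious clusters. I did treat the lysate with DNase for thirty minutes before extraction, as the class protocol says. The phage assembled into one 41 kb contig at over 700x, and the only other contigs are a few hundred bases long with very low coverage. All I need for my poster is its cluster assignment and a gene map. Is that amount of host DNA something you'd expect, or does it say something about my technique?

That amount is completely normal, and 99.3% phage reads means you made a clean prep. The remainder is only about 1,500 reads.

Lysed cells release a lot of chromosomal DNA, and DNase never removes quite all of it because some is sheltered by debris or bound proteins. A thin scatter around the host chromosome is just what that carryover looks like. The tiny, low-coverage contigs probably come from the same source, so set them aside and use the 41 kb contig. There is nothing to repeat.

For the cluster assignment, run BLASTn against PhagesDB and look for close matches covering most of your genome. If the best matches all belong to one cluster, that is very likely yours. If they are weak or patchy, compare shared gene content instead.

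For the map, first orient the contig to match a close, finished relative, since the assembler may have reversed it or started it mid-gene. Trim any duplicated assembly overlap before rotating. Doing this now saves renumbering your genes later. Then annotate with your class's tools, such as DNA Master or PECAAN, or use Pharokka, which can also draw the map.

On the poster, you can simply say that the genome assembled as a single 41 kb contig at over 700x coverage, with 99.3% of reads mapping to it.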